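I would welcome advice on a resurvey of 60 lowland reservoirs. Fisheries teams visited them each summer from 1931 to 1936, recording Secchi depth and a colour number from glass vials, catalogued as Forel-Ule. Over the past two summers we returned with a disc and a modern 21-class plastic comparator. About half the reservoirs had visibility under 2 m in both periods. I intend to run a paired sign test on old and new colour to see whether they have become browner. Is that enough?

First, count the readings of 12 or higher among the murky reservoirs in each old summer. Those classes belong to the Ule set, and a team equipped only with Forel's eleven vials could never record them. An unchanged class 17 reservoir would then seem to gain at least six classes, and pairing would preserve that error.

From your modern visits, find the fraction p of comparable samples with visibility of about 2 m or less that reach 12. An old summer with n such samples should have roughly n × p. If that is large and you find next to none, exclude the entire summer, whatever the catalogue says. Removing only its murky reservoirs would leave an unrepresentative, clear baseline.

This is an inference, and the cutoff is approximate. Look for heaps of 11s or blanks, check for notes of green blooms, and compare each reservoir at similar Secchi depths.

Run your sign test only against summers with consistent Ule use. If there are none, compare transparency instead, bearing in mind that depths rounded to whole metres may hide changes.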